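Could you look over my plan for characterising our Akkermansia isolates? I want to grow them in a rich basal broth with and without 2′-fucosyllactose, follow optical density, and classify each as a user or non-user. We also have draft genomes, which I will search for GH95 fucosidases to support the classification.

Add a second medium and measure sugar loss before naming any non-users. Clostridium perfringens can appear negative on 2′-fucosyllactose in Reinforced Clostridial Medium yet consume it in yeast-Casitone. That has not been shown for Akkermansia, but it warrants checking.

For persistent negatives carrying GH95, look for both a secretion signal and a fucosyllactose transporter. Pursue additional media mainly if the gene is intact and either is present. With neither, accept the pure-culture result.

Start with two broths that support your isolates, include a known user and uninoculated blanks, and compare the supernatants by thin-layer chromatography.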